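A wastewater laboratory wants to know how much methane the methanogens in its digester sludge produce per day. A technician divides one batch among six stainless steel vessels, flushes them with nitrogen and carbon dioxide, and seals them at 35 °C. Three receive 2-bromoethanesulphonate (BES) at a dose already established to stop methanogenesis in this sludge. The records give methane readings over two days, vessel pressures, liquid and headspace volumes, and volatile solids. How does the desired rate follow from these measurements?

The sludge is sealed inside steel under oxygen-free gas, so it is both dark and anoxic. That determines which terms belong in the methane balance.

Begin with an untreated vessel. Let M be production by methanogens and B the net rate of all other processes. Methane accumulates at:

control rate = M + B

Adding BES removes a fraction e of methanogenesis. If it also causes extra net production S through other processes, then:

BES rate = (1 − e)M + B + S

Subtracting eliminates the background:

control rate − BES rate = eM − S

In oxygenated, illuminated lake water, S can exceed the whole control rate, possibly because photosynthetic bacteria respond to BES. There, the difference cannot establish M, and independent evidence such as mcrA transcripts is needed. These vessels supply neither light nor oxygen, so there is no reason to carry that effect over. Take S as zero. The established dose makes e approximately one, which leaves the usual relation:

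M ≈ control rate − BES rate

Apply it as follows.

1. Convert each headspace reading to moles using n = pV/RT, where p is methane partial pressure, V is headspace volume, R is the gas constant, and T is absolute temperature.

2. Add dissolved methane using Henry's law, along with any methane removed by earlier sampling or venting.

3. Fit total methane against time for each vessel, using a common linear interval after inhibition has taken hold.

4. Divide each slope by the mass of volatile solids in that vessel.

5. Subtract the treated mean from the control mean. The standard error is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of the two groups' rates.

Report the result as methanogenic production in moles per gram of volatile solids per day.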